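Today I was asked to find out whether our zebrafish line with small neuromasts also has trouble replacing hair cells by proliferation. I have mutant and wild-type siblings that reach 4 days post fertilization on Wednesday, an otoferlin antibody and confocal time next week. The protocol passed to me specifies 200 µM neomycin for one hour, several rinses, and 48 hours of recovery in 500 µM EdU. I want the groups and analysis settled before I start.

The standard design supplies EdU once the drug is gone, and its weakness is that it cannot record DNA synthesis that has already finished. That matters with something like 24 hours of gentamicin, where the extra labeling can vanish, probably because precursors replicate during treatment. For such an exposure I would give label and drug together.

My neomycin is on for one hour, though. Proliferation peaks around 12 to 21 hours after acute damage, comfortably inside the recovery incubation. I can follow the protocol I was given.

1. I will fix some larvae of each genotype beforehand for starting hair cell counts.
2. I will split the rest of each genotype between 200 µM neomycin and mock treatment for one hour, then rinse all dishes alike.
3. Shortly after rinsing, I will fix a sample from each group to count surviving hair cells.
4. The others will go straight into 500 µM EdU for 48 hours, after which I will fix them and stain for EdU, otoferlin and nuclei.
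5. I will take stacks of the same neuromasts in every animal, count total and double-positive hair cells, and average per larva.
6. For an independent measure of regeneration, I will subtract each group's mean survivor count from its final totals.
7. I will confirm that injured wild types have more labeled hair cells than mock-treated ones, then compare that increase between genotypes.

Neuromasts tend to grow back to their original size, so I must report the starting counts. A small mutant neuromast could recover fully while making fewer cells. Labeled cells also have to survive to be counted. If I find a deficit, I will compare one and two days of recovery and stain for cleaved caspase-3 before attributing it to proliferation. Wednesday's run can go ahead.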